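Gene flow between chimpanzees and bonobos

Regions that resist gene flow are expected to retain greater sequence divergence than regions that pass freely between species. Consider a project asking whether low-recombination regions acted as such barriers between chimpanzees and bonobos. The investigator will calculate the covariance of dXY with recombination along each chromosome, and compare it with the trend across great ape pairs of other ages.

This baseline can change sign. At least one ape chromosome shows positive covariance growing with split time overall, but negative, declining covariance in its central half. Including the ends can thus misrepresent the interior.

Laboratories differ in what they find, so estimate both slopes yourself. Resample matching genomic blocks across pairs and vary the trim. Accept a reversal only with an overall interval above zero and central intervals below it. Report both, and judge the chimpanzee–bonobo value against the baseline for the same region before inferring any barrier.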